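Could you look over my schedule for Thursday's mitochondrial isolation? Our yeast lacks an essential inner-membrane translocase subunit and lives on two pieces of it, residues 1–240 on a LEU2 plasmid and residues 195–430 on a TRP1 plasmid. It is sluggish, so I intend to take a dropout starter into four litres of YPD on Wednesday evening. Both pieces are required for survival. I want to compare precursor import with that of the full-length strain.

Import would risk looking more normal than it really is. Survival selects only for function, and recombination through residues 195–240 could rebuild the intact gene. Faster-growing revertants can yield detectable full-length protein after one night in YPD.

Use medium lacking both leucine and tryptophan for every plate and culture, including Wednesday's four litres, and inoculate earlier. Treat the control, carrying both markers, identically. The evidence is limited, and some recombinants may keep both markers, so immunoblot each preparation for both fragments beside the control. Discard any containing full-length protein.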